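Dear student,

Detergent lysis is supposed to reveal how much enzyme liposomes contain, by unmasking hidden activity. With the clot-dissolver tPA in freeze-dried echogenic liposomes, however, small substrates already reach the enclosed enzyme, so encapsulation reads low.

Consider also a plasmid that imports benzoate and couples it to coenzyme A. It can be unclonable in E. coli without any inducer, probably because leaky expression and trace substrate exhaust that scarce cofactor. By different routes, both cases involve something assumed idle that is working.

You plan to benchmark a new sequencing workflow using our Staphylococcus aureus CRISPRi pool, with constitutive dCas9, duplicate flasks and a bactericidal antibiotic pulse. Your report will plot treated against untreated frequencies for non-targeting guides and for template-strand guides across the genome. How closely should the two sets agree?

Expecting a match means trusting another supposedly idle component, and leftover activity shows wherever margins are narrow. These guides, like the enclosed enzyme, still act, and ribosome supply, like the cofactor, has little reserve. Most will look neutral, but we know that mild ribosomal knockdown protects these cells. Expect a positive tail, which you might wrongly blame on your workflow.

Judge technical noise from the non-targeting set. Plot template-strand guides separately, by functional class, and read them as partial loss-of-function alleles, which reveal genes whose strong guides vanish before treatment. Then check log2(untreated/initial) for the enriched guides, where a modest cost would support real knockdown.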